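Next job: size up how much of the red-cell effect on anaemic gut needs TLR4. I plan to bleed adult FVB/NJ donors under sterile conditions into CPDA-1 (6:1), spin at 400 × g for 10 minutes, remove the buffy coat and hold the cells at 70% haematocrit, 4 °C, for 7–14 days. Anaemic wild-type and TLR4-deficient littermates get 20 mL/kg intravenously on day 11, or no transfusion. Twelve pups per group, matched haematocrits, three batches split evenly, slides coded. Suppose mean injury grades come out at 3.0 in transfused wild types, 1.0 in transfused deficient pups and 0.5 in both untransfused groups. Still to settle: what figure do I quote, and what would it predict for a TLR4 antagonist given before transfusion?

Transfusion adds 2.5 grades in wild types and 0.5 in deficient pups, so losing TLR4 removes 2.0 of the 2.5 grades, or 80%. That treats the grade steps as equal, which makes it an approximate summary on your scale.

One concern is that endotoxin introduced during collection or storage could produce TLR4-dependent injury that you would credit to the red cells. To account for this much, however, an inflammatory dose would have to recur across batches collected sterilely and kept at 4 °C for only one to two weeks. That is unlikely, and a sporadic contamination should stand out as one unusually damaging batch. An endotoxin assay on the supernatants is easy reassurance, but I would not discount the figure on this account.

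The other concern is timing. Deficient pups lack TLR4 throughout development and anaemia, whereas an antagonist removes signalling only around transfusion. The drug would disappoint if the receptor's main job were to prime the gut beforehand. Matched haematocrits and equal untransfused scores argue against a gross difference in starting condition, although histological grades could miss immune priming. Acute TLR4 signalling is a plausible route for both haem from stored cells and bacterial products from a leaky gut, so I would still expect protection.

Quote that about 80% of the transfusion-induced rise in mean injury grade is TLR4-dependent in anaemic pups, alongside the increments of 2.5 and 0.5. This measures dependence without showing that red cells bind the receptor or that other pathways account for only 20%. An antagonist that fully reproduced the deficiency would lower transfused wild types from 3.0 to about 1.0, still above the 0.5 baseline. Treat that as the rough best case for selective blockade, since incomplete inhibition or earlier priming would leave the score higher.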